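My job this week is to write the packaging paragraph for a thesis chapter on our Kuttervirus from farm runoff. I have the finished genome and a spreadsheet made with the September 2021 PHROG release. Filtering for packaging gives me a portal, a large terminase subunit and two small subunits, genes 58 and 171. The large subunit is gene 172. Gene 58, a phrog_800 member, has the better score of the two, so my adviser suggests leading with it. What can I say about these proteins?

Why would this phage need two small subunits? Gene 171 sits exactly where I would expect one, so gene 58 needs explaining. Its better score is no argument, because that number measures its fit to phrog_800 and says nothing about whether the family was named correctly.

I cannot dismiss it just for being far away, since phage genomes are mosaic. I need positive evidence for another job, and I will look for it in this order.

1. I will rebuild the profiles with HHblits and UniRef30, then check that the PHROG assignments reach 80% probability with E-values no greater than 1e-4.
2. I will remove my spreadsheet filter and look for other duplicated single roles across the genome.
3. I will run every profile against pdb70, however confident its label. Hits need probability above 80% and E-value below 1e-3, and a match confined to a small domain will not do. The Kuttervirus phrog_800 protein is known to resemble deoxynucleoside kinase structures, so I will examine that alignment closely.
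4. I will read the genes around 58. In this genus I expect a run of nucleotide metabolism genes, including thymidylate synthase, which would suit a kinase.
5. If the fold and the neighborhood both point that way, I will override the name and record "phrog_800, terminase small subunit, September 2021" beside my reasons. If they conflict or are uninformative, I will call its function uncertain.

To check myself, I will look for the same gene order in relatives, disregarding their copied labels, and make sure gene 171 holds up as the small subunit.

Most likely the packaging paragraph will feature 171 and 172, while 58 moves to the section on DNA precursors as a putative deoxynucleoside kinase. Without an assay, I cannot claim its activity, exact substrate or timing as fact.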